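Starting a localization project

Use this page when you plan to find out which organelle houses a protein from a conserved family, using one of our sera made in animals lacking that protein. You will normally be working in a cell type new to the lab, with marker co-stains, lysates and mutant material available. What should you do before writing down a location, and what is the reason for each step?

1. Treat specificity as untested. Serum raised against GGA3 in null mice binds GGA1 on denaturing blots, although the mice express GGA1. Why tolerance fails to prevent this is unknown. Whether it extends to fixed cells or other families isn't established, so check yours.

2. Blot your exact cells beside target-rich tissue for every family member. Start with 25 µg of lysate and 2–8 ng of purified standards, adjusting to bracket the signals. Expression differs between tissues and species, and a paralog could swamp a scarce target.

3. Assign bands in tissue expressing both proteins, to learn what the serum binds. The target's band vanishes in its knockout. A paralog's persists there, weakens in its own heterozygote and vanishes in its own knockout.

4. Above all, stain wild-type and target-null cells identically, because surviving signal cannot be the target. Markers cannot separate proteins sharing an organelle, and pre-immune serum lacks the antibodies that immunization induces.

5. Confirm unchanged paralog levels by blot, because losing a cross-reacting paralog also dims staining.

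Record a location only when staining disappears with the paralogs retained. Until then, record organelle labeling and its possible sources.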